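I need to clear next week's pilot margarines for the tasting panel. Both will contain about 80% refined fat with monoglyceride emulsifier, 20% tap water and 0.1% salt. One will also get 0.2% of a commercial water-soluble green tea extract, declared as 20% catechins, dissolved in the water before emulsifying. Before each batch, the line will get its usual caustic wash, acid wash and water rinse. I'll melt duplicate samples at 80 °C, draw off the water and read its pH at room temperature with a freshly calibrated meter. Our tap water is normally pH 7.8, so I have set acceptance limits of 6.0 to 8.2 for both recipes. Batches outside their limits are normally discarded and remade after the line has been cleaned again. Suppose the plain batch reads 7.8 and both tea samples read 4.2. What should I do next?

Agreeing duplicates on a freshly calibrated meter make a reading error unlikely. The plain batch's 7.8 also shows that the fat, emulsifier, salt and melting step do not acidify the water by themselves. Something acidic is in the tea batch, and it could have come from the line or the extract. Since the line is washed before each batch, the plain result cannot vouch for the rinse that preceded the tea.

How much extract does that water contain? It is 0.2% of the margarine, but it is dissolved in just a fifth of the mass, making about 10 grams per litre. Catechins are very weak acids and would hardly bring tap water to 4.2. However, they account for only 20% of the powder. The remainder could include tea's organic acids or added citric or ascorbic acid, and a few percent of citric acid in the powder could overwhelm the bicarbonate in ordinary tap water.

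My limits came from tap water alone, so I have never established that a correctly made tea batch can meet them. If the extract is responsible, cleaning and remaking would give me 4.2 again and waste a sound batch. I think that is the likelier explanation, but I don't know the powder's full composition, and a likelihood is not enough when people will eat the product.

The two sources are easy to separate with a sample that never touches the line. I will hold the tea batch and, in clean glassware, dissolve the same lot of extract at 1% with 0.5% salt in our tap water. I will heat it to 80 °C, cool it and read its pH. If it comes out close to 4.2, the recipe explains the result, and I will document a separate limit for that recipe and release the batch once its rinse record is confirmed. If it reads substantially higher, the acid remains unexplained, and I will discard the batch, clean the line and remake it.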